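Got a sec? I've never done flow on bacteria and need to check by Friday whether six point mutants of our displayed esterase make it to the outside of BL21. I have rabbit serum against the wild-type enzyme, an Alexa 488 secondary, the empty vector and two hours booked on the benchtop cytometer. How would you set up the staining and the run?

I'd stain live cells, including wild type, empty vector, unstained and secondary-only controls.

1. Wash 0.1 mL of induced culture at OD600 1 in filtered PBS with 1% BSA.
2. Stain in 100 µL of 1:200 serum for 45 minutes on ice. Preabsorbing against empty vector cells cuts background.
3. Wash twice, add 1:500 secondary for 30 minutes in the dark, wash twice and resuspend in 1 mL.
4. Add propidium iodide to exclude leaky cells.
5. Use log scales, a side scatter threshold set against buffer, and low flow. Collect 20,000 cells and compare median fluorescence.

Check wild type and empty vector under a microscope before your slot. Bright, intact cells indicate export. Leave time to check dim or dark mutants by proteinase K shaving and a Western with the same serum, since one substitution may lower expression or hide surface epitopes even from a polyclonal. If shaving removes the band but spares a protease-sensitive periplasmic control, the esterase is outside.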